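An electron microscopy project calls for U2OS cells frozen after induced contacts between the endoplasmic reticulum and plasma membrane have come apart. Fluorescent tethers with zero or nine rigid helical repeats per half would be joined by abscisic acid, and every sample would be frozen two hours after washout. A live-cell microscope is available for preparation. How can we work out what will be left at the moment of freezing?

Each frozen cell supplies one point on a decay curve. If the removable contact area shrinks in proportion to itself, then dA/dt = −k(A − P), where A is contact area fraction and P is its plateau. Integration gives

A(t) = P + (A_peak − P)exp(−kt).

A snapshot therefore mixes peak, rate and plateau. In U2OS cells, longer rigid spacers raise the peak, slow the decay and leave more contact when recordings end. Even spacerless tethers have a washout half-time near an hour, so two hours leaves about a quarter of their removable area, and a greater share with nine repeats.

Separate these terms in live cells. Record membrane fluorescence and baseline area A₀, treat both constructs identically, and follow washout for at least five of the slower half-times. Fit with P free. Compare ln2/k and the residual fraction, (P − A₀)/(A_peak − A₀), overall and between equally fluorescent cells, since tether abundance is one possible cause.

If matching removes the difference, control expression. If it persists, give each construct its own freezing time, and choose the spacerless tether for the fullest release.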